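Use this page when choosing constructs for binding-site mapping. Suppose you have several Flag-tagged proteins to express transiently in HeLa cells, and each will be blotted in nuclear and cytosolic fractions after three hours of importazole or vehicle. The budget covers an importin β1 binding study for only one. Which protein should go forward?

1. Include a non-nuclear Flag control. Importazole can dim both bands even while impairing import, so ranking by nuclear loss can mislead.
2. Blot every construct in whole lysate, since outcomes vary between labs and candidates may not follow the control. Where a total rises or diverges, normalize to it and confirm by imaging.
3. Where totals fall alike, divide each candidate's nuclear drug/vehicle ratio by its cytosolic one, which cancels uniform loss.
4. Advance a candidate that repeatedly scores below one, provided the control lacks a similar nuclear loss.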